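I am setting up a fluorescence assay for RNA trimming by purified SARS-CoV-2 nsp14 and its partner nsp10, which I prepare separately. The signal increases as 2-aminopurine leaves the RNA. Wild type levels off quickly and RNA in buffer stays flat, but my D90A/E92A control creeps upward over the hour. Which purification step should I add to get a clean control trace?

Find the source before repurifying, because this mutant may retain some nsp10-dependent activity. Labs disagree for unknown reasons, and FRET or gels can show nothing even with ample enzyme, so test your own preparation.

At matched concentrations, run RNA with no protein, nsp10 alone, each nsp14 alone, and each mixture. Comparable activity from one subunit suggests contaminating RNase. A rise only on mixing supports catalysis by the mutant, although wild-type carryover remains possible. Check the same preparation on a gel, and report activity as detected or not detected, with your conditions and detection limit.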